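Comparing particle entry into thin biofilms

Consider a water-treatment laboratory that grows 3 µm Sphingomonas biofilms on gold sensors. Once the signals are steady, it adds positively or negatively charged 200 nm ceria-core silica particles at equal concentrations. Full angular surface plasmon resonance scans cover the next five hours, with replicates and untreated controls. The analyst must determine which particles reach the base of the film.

Most analysts first look for the largest increase in resonance angle. However, a loosening biofilm can drive the angle down for around eight hours, masking any arriving particles. The waveguide feature is an unreliable substitute because it can fade away during exposure.

The better early indicator is minimum reflectivity, R. Scattering and absorption within 300–400 nm of the gold make the dip shallower even while its angle falls. Obtain R from a local fit to each dip, preserving the original intensity scale. Plot ΔR = R(t) − R(t₀), where t₀ is the injection time, and subtract the untreated control's change. The batch with the larger, faster sustained rise, beyond control and replicate variation, ranks higher.

This comparison requires similar particle size, composition and concentration, since weak scatterers can enter unnoticed. It also rests on limited evidence, and restructuring alone can increase R. Verify depth by confocal imaging and, where possible, record for 24–48 hours to see whether the angle eventually exceeds baseline.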